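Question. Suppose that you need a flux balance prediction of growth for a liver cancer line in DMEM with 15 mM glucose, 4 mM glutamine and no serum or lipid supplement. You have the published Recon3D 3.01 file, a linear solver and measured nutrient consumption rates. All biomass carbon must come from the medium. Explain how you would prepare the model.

Model answer. The carbon requirement means closing sinks, demands and all uptake other than medium and oxygen. Every biomass component then needs an unbroken path from a nutrient. Such paths are vulnerable where a model switches from specific molecules to a collective name, since a solver treats the two as unrelated unless a reaction joins them.

Recon3D 3.01 makes specific acyl-CoAs, but assembles phospholipids from the collective forms Rtotal, Rtotal2 and Rtotal3, and cannot convert the former into the latter. Closure alone therefore blocks lysophosphatidic acid and its downstream phospholipids, falsely predicting no growth. The triglyceride source that normally masks this would violate the carbon requirement.

I would keep the boundaries closed and add three cytosolic reactions:

stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA

Rtotal-CoA ↔ Rtotal2-CoA

Rtotal-CoA ↔ Rtotal3-CoA

The equal shares are an assumption, to be replaced by measured composition where possible, with CoA balanced. Using temporary demands, I would test all four donors, remembering that linoleate cannot be synthesised. Finally, I would require growth with the medium present, and no ATP or carbon output with all uptake closed.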